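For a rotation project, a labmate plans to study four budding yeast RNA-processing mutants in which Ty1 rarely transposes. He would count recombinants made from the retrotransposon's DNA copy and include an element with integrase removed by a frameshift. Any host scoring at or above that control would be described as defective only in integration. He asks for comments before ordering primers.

Ty1 needs integrase to make its DNA copy, so his control itself fails before integration. Matching it cannot clear the earlier steps.

He should add an active-site mutant, confirming normal integrase abundance and background transposition. Such mutants retain about two-thirds of recombination in fission yeast's plasmid-expressed Tf1, but he cannot borrow that number. He should measure recombinants per viable cell for wild type and both controls, with one reporter and at least three independent isolates each, and blot every host for integrase and the structural protein Gag. If the active-site control consistently tops the frameshift, he should score against it.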